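A hasty reader of colon sections would call a healthy African green monkey diseased. Its gut wall can hold as much bacterial material as that of a chronically infected macaque, in which such staining signals leakage. Yet its lining is intact. Its immune cells possibly just retain the material locally.

Brain imaging offers a similar trap. When diffusion MRI signal is regressed on how widely nerve fibres fan out, the slope also picks up tissue density, because fanned regions tend to have less myelin. The effect can then be confidently misattributed. In each case, a number read as one property carries a contribution from another.

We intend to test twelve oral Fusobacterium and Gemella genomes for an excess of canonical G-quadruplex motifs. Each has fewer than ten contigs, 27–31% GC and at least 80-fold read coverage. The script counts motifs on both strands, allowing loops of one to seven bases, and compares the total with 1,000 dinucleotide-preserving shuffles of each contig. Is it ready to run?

The script judges a locally generated count against a contig-wide average. When a score responds to a background trait, samples rich in that trait stand out for the wrong reason. Here the enrichment score corresponds to the stain or the slope, and guanine patchiness to the monkey's high baseline or the myelin density. G-rich stretches yield disproportionately many motifs by chance. Shuffling whole contigs flattens them, so patchy genomes will look enriched.

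The plan therefore needs a change, made in the null itself. In low-GC bacteria, such stretches often extend a kilobase or more, and most enrichment calls can disappear once they are preserved.

1. Keep the whole-contig null as a baseline.
2. Add 1,000 randomizations that preserve dinucleotides within non-overlapping 1-kb windows, rejoined in order before scanning.
3. Repeat at 200 bp as a sensitivity check, remembering that small windows may absorb real signal.
4. Report raw counts, and base every enrichment claim on the 1-kb result.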